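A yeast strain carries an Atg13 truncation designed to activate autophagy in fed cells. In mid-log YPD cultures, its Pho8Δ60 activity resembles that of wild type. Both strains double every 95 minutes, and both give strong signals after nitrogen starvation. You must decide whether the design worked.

**Do these readings show that the truncation is inactive?**

They do not. Rapid division can dilute activated reporter until real induction is barely above background.

**Why are the controls insufficient?**

Equal growth still shrinks the difference between strains. Starved cells scarcely divide, so they retain signal that growing cells lose.

**What should you do before deciding?**

Arrest both fed strains with 200 mM hydroxyurea and measure protein-normalized activity at zero, four and eight hours. Look for accumulation in the mutant alone, and confirm by Sch9 phosphorylation that TORC1 stays active.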